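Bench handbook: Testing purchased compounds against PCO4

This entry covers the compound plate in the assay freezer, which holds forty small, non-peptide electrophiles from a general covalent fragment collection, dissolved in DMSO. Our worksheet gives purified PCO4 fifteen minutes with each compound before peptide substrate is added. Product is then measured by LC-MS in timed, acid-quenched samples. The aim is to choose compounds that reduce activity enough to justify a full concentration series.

Preincubation is the standard way to catch slow inhibitors, but it can mislead when the candidates are unreactive substrate mimics. These can leave PCO4 several times more active, so they are screened by adding them with substrate. This plate contains covalent fragments unrelated to the substrate, so follow the worksheet as written.

1. Incubate enzyme with compound for the full fifteen minutes, because covalent inhibition takes time to develop.
2. Hold DMSO controls for the same period, so that solvent effects and ordinary activity loss are matched.
3. Start the reactions with substrate, staggering additions to keep every wait equal. Longer exposure can make a covalent compound appear stronger.
4. Quench timed samples in formic acid and fit the linear portion, because substrate depletion lowers later slopes.
5. Divide each compound's rate by the DMSO rate. Select ratios below one by more than control scatter, since smaller differences may be noise.
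6. Confirm by dose-response with the same incubation, and report its length, because apparent potency depends on it.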